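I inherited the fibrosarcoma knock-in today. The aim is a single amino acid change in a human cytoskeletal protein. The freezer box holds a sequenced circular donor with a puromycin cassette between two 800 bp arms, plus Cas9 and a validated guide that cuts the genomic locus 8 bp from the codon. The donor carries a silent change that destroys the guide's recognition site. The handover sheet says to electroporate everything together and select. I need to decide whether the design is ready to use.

Does that 8 bp spacing matter? I would worry about a nearby cut if I were opening the donor within its homology and leaving the chromosome intact. In that arrangement, edits close to the donor's break are often lost, so I would allow about 1 kb. In electroporated fibrosarcoma cells I would also cleave the donor inside the cell, since digesting it beforehand can reduce recovery.

Here, though, Cas9 breaks the chromosome, and the donor stays whole as the repair template. The chance of copying an edit into the genome falls with distance from that break, so 8 bp is a good position. Moving it a kilobase away would hurt. I have no reason to add a donor cleavage site or to borrow yield estimates from experiments on uncut chromosomes.

I will follow the handover sheet, with a donor-only control to show background resistance. After selection I will pick clones, run PCR across both junctions, sequence the codon and check the remaining alleles. The design can go ahead unchanged.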